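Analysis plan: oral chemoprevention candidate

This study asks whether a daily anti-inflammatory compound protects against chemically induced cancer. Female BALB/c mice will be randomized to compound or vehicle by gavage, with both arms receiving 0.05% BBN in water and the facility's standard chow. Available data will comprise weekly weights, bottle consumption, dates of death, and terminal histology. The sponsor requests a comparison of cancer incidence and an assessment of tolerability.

The primary outcome will be urothelial carcinoma of the renal pelvis or ureter by week 17. We anticipate it in most vehicle mice, roughly 85%, with bladder cancer in at most a fifth. A bladder endpoint would miss the main disease and could misclassify cancer deaths as drug intolerance. A pilot will check these assumptions, which rest on limited evidence.

Both kidneys, both complete ureters, and the bladder will be sectioned regardless of appearance or date of death. Mice never given BBN will provide normal tissue.

For each arm, incidence will equal (left-positive + right-positive − bilateral) divided by mice examined. Because early losses should be common, we will also report bounds over all enrolled mice, treating unexamined deaths as all negative and then all positive.

Weight loss and death will provisionally be attributed to upper tract cancer. Confirmation requires invasion on histology and normal water intake. Other cases will be investigated, including for drug toxicity.

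Both arms will remain on one recorded chow, since diet can redirect tumors. Bladder cancer will be tabulated separately so that a change of site is not mistaken for protection.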